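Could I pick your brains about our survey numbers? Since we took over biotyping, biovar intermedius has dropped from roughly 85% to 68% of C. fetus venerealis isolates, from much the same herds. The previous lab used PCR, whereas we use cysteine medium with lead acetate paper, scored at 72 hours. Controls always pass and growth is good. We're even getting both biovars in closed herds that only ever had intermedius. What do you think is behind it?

My best bet is that your 72 hour reading is making some intermedius look like biovar venerealis. Roughly a fifth of intermedius can still be negative then, even with good growth, which would turn 85% into about 68%. Mixed results in closed herds fit that, and a strong control would pass regardless.

1. Slow or weak producers are probably being read too early. Treat 72 hour negatives as pending and read again on day five, which catches most of them.
2. Faint reactions may be missed. Count any definite browning against an uninoculated blank, and standardise the inoculum, strip height and cap tightness. Use fresh medium, since cysteine oxidises.
3. The PCR and phenotype may really disagree. Ask what the previous lab targeted, because an isolate can carry the marker yet make little sulfide.

To separate these, take 10 to 20 of your negatives, favouring those closed herds, plus some archived intermedius if available. Read them on days three and five alongside a known biovar venerealis, and have the same cultures tested by L-cysteine transporter PCR. Intermedius gives 714 bp, while biovar venerealis, whose transporter is partly deleted, gives 310 bp.

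Late darkening with an intermedius PCR result confirms the timing problem, so validate the five day read and adopt a slow isolate as a control. Keep checking day five negatives by PCR. Where the two still disagree, favour PCR, report both and sequence the isolate. Only if both methods say venerealis would I investigate a real shift. Meanwhile, flag the method change in the survey and don't report the drop as a trend.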